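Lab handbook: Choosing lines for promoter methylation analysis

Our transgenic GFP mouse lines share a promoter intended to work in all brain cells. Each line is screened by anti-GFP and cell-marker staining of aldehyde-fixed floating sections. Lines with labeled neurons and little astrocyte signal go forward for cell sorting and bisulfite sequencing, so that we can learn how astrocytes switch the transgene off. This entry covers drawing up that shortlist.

Apparent silencing can come from staining alone, since GFP-expressing astrocytes may label poorly after fixation despite strongly labeled neurons.

1. Before blocking, heat sections for 15 minutes at 80°C in 0.1 M Tris (pH 8.0) plus 50 mM glycine, because epitopes are probably masked.
2. Process unheated neighbors alongside, because the benefit is thinly documented.
3. Give nontransgenic tissue both treatments, because heat can change background.
4. Compare GFP-positive astrocyte fractions at identical settings. If heating raises them with controls blank, shortlist from heated sections, or you may sequence needlessly.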